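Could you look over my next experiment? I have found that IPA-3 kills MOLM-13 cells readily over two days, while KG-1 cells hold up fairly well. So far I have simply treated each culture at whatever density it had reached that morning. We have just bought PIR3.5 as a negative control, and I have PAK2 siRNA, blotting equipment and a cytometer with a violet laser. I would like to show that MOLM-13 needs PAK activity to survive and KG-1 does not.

Find out what PIR3.5 does to your two lines before building anything on it. Although it does not inhibit PAK, it can be far more lethal than IPA-3 in certain cells, notably HL-60. That observation is unexplained and comes from one laboratory, so only your own pilot can tell you about MOLM-13 and KG-1.

1. Choose one seeding density and keep it throughout. Give each line vehicle, IPA-3 or PIR3.5, using 5, 10 and 20 μM of each compound, and score death at 48 hours with propidium iodide.

2. Judge the control separately for each line. Where it resembles vehicle, you have evidence against redox toxicity common to both isomers, though no proof of specificity. Where it kills appreciably, show the data and stop treating it as background. Subtracting it could erase a real effect, and calling IPA-3 off-target would be equally unjustified.

3. Measure how much drug the cells accumulate. Thin cultures can take up more per cell, and KG-1 might just hold less. Run unstained samples one hour after dosing, exciting IPA-3's own fluorescence at 405 nm and collecting at 450 nm. Subtract the untreated mean from the treated mean, then divide by the cube of that line's cell diameter. Keep viability dyes out of this channel.

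4. Make lysates at two hours, before dying cells lose total PAK. Probe phospho-PAK2 Ser141 and phospho-cofilin Ser3 with their totals. Skip phospho-stathmin Ser16, which is unlikely to respond. Look for dephosphorylation and death over similar doses, remembering that a match is only indirect support.

5. Assess your siRNA by the phospho-PAK that remains. You can remove most of the protein and retain most of the active form, so survival after partial knockdown excludes little.

6. Add a chemically unrelated PAK inhibitor. Claim dependence only if this or the knockdown lowers activity about as far as IPA-3 does and reproduces the killing.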